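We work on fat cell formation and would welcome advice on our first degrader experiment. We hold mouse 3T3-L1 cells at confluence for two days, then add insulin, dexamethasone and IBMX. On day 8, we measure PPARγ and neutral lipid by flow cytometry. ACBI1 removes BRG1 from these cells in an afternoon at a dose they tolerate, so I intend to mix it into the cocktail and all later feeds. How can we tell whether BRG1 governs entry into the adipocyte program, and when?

Begin ACBI1 a full day before the cocktail, and make uninterrupted treatment from then on your main test. The cocktail starts changing transcription and chromatin within hours, which is the same afternoon your degrader needs to work. Sites that BRG1 held open may also stay open after it disappears. Simultaneous addition could therefore understate or miss an early role, however long you continue dosing.

1. Halfway through the confluent hold, add your validated dose or an equal amount of DMSO to the growth medium. Call this day −1.

2. Just before adding the cocktail, blot sister wells for BRG1. Check viability, cell number and a preadipocyte marker such as DLK1. These controls address the worry that early treatment changes the cells you start with.

3. Induce as normal and supply fresh compound daily through day 8, handling vehicle wells identically.

4. Find the latest effective start by beginning additional cultures on days 0, 1, 2 and 3. Keep all of them on drug until harvest.

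5. Find the earliest effective stop in separate cultures, all begun on day −1, by washing out on days 0, 1, 2 and 3. Blot a day after each wash to check that BRG1 is back. An effect in the day 0 washout would point to slow recovery or a lasting consequence of pretreatment.

6. Score PPARγ and lipid together in each cell. Your working window is the briefest treatment that gives the full effect of continuous dosing.

7. Repeat the main comparison with Smarca4 knockdown begun about three days before induction, because ACBI1 removes SMARCA2 and PBRM1 as well.

The one-day lead comes from neural induction in a single human stem cell line, so treat it as a starting guess for adipocytes. Steps 4 and 5 will establish your own timing. If the day 3 washout falls short, extend the series later.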